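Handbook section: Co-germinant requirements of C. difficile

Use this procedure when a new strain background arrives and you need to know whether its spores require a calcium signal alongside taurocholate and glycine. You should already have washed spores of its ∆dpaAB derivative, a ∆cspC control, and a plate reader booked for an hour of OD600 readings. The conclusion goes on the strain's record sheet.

1. Make up 0.2% taurocholate and 50 mM glycine in untreated buffer, labeled "no added calcium." This step matters most. Germination seems to require low-micromolar calcium, probably as a cofactor, so chelation would make the much higher signaling dose look necessary. Chelex might do likewise, although that is untested.
2. Run ∆dpaAB spores with and without 5 mM CaCl2. Wild-type spores would supply their neighbors with calcium. Germination without the supplement shows that the signal is dispensable.
3. Compare small drops with ∆cspC settling and confirm them by microscopy, because a real response may be only 10–15%.
4. In separate wells, test 0, 2, 4, 6, 8, 10, 25 and 50 µM EGTA. Choose the lowest dose that largely stops germination, since this can shift with strain and reagents.
5. Compare that dose, equimolar CaCl2, both, and neither. Partial or full rescue supports a trace requirement unless calcium alone stimulates, in which case the roles remain unresolved.
6. Record the two conclusions separately and never write "calcium-independent." Mark the cofactor role as inferred, because EGTA also captures other metals.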